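A microbiologist testing a light-activated disinfectant coating would naturally assume that uncoated plastic is a harmless blank. In fact, the bare surface can take many bacteria out of suspension, probably by adhesion, and subtracting this loss shortchanges the coating.

Geneticists make a comparable assumption about the disabled tetanus toxin used as a control for silencing fly neurons. It can impair behavior itself, for uncertain reasons, which shrinks the apparent deficit. A baseline with activity of its own hides part of an effect.

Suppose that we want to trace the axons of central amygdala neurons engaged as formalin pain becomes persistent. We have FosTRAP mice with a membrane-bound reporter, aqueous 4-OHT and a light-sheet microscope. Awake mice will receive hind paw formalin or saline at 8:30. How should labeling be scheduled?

The saline mouse resembles the bare plastic and the disabled toxin, because restraint and a needle activate the amygdala. Labeling near peak Fos would probably fill axons in both groups and obscure formalin's projections. Here, however, a better blank isn't enough, since no control reveals which axons in a formalin mouse belong to needle-responsive cells.

Schedule for contrast by letting the brief response expire. Saline still raises labeling at two hours, but hardly does at five, when formalin labeling continues. Give 50 mg/kg of 4-OHT at 13:30. As few delays have been examined, check before tracing that saline counts approach those of 4-OHT-only mice and that formalin counts stand clearly higher.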